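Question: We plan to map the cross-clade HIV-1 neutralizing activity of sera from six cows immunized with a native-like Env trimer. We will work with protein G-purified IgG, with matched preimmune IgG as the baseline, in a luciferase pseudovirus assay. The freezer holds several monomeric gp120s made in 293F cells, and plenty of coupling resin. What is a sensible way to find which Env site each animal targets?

Best answer: Most people would worry about nonspecific inhibitors in bovine serum, but your purified IgG and preimmune baseline cover that.

I would think harder about the reagent in your freezer, which is a cut-down version of the real target. Removing parts of a molecule can weaken binding that depends on the parts left behind. In one variant of the blood protein alpha-1-antitrypsin, a fucose sugar favours capture of the enzyme elastase. Trim the tips off the sugar chains and the advantage disappears with the fucose still attached, probably because it works by positioning those tips.

Likewise, gp120 can carry the N332 glycan without presenting it as your immunogen did. Antibodies needing that presentation would flow past a gp120 resin, and you might credit their activity to the apex or gp41.

In broad human plasma, poor removal by monomer does not rule out the N332 supersite, although reports are mixed and the reason is unsettled. For cattle this is only a suspicion, so test it. Titrate every IgG against established single and double supersite glycan knockouts and their parents, whatever any adsorption shows. A loss of potency in at least four backgrounds, ideally from different subtypes, supports N332 dependence. Setting those results beside gp120 depletion will tell you whether the monomer misses it in your animals.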